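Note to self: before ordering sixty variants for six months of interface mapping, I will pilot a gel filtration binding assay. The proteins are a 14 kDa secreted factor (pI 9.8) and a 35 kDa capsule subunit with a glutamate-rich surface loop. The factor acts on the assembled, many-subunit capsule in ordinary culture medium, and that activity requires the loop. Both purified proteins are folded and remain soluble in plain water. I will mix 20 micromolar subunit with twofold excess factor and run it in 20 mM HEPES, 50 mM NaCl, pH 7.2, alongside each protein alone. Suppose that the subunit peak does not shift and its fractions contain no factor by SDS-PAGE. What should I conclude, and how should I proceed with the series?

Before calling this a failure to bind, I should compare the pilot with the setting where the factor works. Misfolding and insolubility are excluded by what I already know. My buffer has less salt than medium, but the binding partner has changed too. The capsule offers many acidic loops together, so individually feeble contacts could hold the factor there. A free subunit offers one, on a column that keeps diluting and separating the pair. Activity in medium therefore does not show that 50 mM is low enough.

A basic factor and a glutamate-rich loop probably attract through charge, so how much screening could I remove? Including the HEPES, my ionic strength is about 57 mM, giving a screening length near 1.3 nm. At 5 mM NaCl it would be about 12 mM and 2.8 nm. That could strengthen binding considerably, and both proteins tolerate water. I cannot predict the threshold, so I should start at the low end.

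The pilot does not exclude binding. I will hold the order, dialyse both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2, and mix and run them in that buffer. Free factor may stick to the resin, so only its appearance in the subunit fractions, compared with the solo runs, will count.

Low salt also encourages indiscriminate association. I will order the sixty variants once the complex appears without a column, by thermophoresis in the same buffer with 0.05% Tween 20, and weakens when the loop's glutamates are neutralized.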